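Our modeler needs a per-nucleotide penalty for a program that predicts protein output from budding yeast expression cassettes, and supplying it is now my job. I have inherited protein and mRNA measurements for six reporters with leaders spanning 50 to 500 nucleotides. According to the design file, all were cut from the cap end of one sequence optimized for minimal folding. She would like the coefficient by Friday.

Fitting these data directly could build a false penalty into every prediction. Minimizing folding can enrich inhibitory cytosine-rich motifs, whose number then climbs with length, and these truncations also changed where ribosomes load. I will count motifs per construct, but regression cannot reliably separate quantities that rise together.

The coefficient should come from replacement leaders that lack those motifs and upstream start codons, and share their first 45 nucleotides and start context. Meanwhile, I will offer roughly twofold across this range as a placeholder, flagged as thinly supported and needing confirmation with our reporter.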